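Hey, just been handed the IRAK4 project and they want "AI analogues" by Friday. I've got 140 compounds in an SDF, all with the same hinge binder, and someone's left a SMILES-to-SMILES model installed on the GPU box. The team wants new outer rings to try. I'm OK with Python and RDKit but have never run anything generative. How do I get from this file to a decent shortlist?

Generate broadly, then filter for your hinge binder. Strip salts, export SMILES and pick about 20 potent, varied compounds. Run the model's bundled example, then sample 1,000 outputs per compound at default settings.

If the model was trained on randomised, aligned pairs, randomise each SMILES and pick one that writes the hinge binder first, since such models tend to keep the opening and edit the rest. If it was trained only on canonical SMILES, use those. Compare both forms on one compound before launching everything.

In RDKit, drop invalid strings, duplicates and known compounds. Require the hinge binder, first checking that your query matches all 140 originals, then apply project property limits and structural alerts.

Use R-group decomposition to find new outer rings, keep one or two examples of each, and have a chemist choose 20 to 30 makeable ones. Show each beside its parent on Friday.

If the model isn't delivering within a day, enumerate your core with purchasable ring building blocks instead.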